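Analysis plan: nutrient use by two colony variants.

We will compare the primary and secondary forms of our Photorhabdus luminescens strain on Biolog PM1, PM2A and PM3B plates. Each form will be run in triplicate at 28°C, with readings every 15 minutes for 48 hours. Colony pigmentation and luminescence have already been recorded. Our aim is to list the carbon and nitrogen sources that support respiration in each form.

Only plates inoculated in ammonium-free M9 salts will be analyzed, because the customary IF-0a reportedly suppresses Photorhabdus respiration and could hide differences. PM1 and PM2A will receive 0.05% Casamino Acids, since inorganic nitrogen is unlikely to be usable. PM3B will receive 20 mM mannose instead, and ammonium will not serve as a positive control. As this advice comes from one laboratory, we will first test each form in both fluids, with identical dye, density and both supplements. Positive calls will require replicate curves consistently above the negative control.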